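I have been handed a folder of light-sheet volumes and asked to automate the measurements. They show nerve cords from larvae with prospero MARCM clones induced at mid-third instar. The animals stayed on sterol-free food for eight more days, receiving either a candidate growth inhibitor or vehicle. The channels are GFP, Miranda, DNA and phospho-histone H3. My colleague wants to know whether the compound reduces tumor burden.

Most people would threshold GFP and add up the voxels, and that was my first thought. But these clones were induced late and chased for over a week. Even with vehicle, many neuroblasts will be quiescent-like and GFP-negative while still staining for Miranda. If the compound changes that proportion, I could mistake dimming for killing.

So my pipeline has to start from Miranda throughout the cord. I will find cells using DNA, keep those with Miranda, including nuclear signal, and join touching supernumerary cells into three-dimensional clusters. I need uninduced cords of the same age and diet to exclude normal solitary neuroblasts by position. A size filter will fail because those shrink too.

Burden will be total cluster cells per cord. Only then will I compute the green share, separately for each arm, since I cannot borrow vehicle's value for treated animals.

I have no lineage proof that clusters equal clones. I will check that uninduced cords return none, and ask for young clones to see whether both counts agree.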